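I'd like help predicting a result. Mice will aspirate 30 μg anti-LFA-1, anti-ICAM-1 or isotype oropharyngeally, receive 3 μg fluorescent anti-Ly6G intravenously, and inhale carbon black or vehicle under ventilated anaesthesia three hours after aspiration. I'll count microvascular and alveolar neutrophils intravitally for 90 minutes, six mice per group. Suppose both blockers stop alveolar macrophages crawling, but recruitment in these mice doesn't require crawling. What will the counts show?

Let's draw two compartments, with macrophages and blocking antibody in the airspace, and neutrophils in the blood. Since crawling is dispensable, the blockers would need another route to change our counts.

The obvious candidate is leakage, because neutrophils carry LFA-1 and endothelium carries ICAM-1. But IgG crosses intact alveolar epithelium slowly. If roughly a few percent escapes over these hours, we have about a microgram spread across a large pool of leukocyte and endothelial targets, compared with the tens of micrograms normally used for systemic blockade. Partial occupancy is possible, but neutrophil retention in lung capillaries is substantially mechanical, and emigration has routes independent of LFA-1. We would probably need considerable barrier damage to lose the response, which is unlikely with gentle ventilation and a brief exposure.

Could the antibodies themselves disturb neutrophil numbers? Our 3 μg of anti-Ly6G is a labelling dose, far below usual depletion doses, and every group receives it. Aspiration may raise the baseline slightly, but each antibody's vehicle group lets us account for that.

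So we expect carbon black to raise microvascular neutrophil counts first, followed by a smaller, later rise in alveolar counts, with similar increases in the isotype, anti-LFA-1 and anti-ICAM-1 groups. Vehicle groups should stay near baseline. The blocked macrophages will sit still, and the neutrophils will arrive anyway.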